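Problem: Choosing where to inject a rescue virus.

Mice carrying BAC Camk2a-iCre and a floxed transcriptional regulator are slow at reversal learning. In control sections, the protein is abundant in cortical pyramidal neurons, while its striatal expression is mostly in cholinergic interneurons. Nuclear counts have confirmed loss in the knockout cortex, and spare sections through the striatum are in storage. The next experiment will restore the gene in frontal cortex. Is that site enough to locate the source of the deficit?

Check the striatum before booking surgery. Despite its reputation as a projection neuron driver, this line recombines in roughly 80% of striatal cholinergic interneurons. An efficiently deleted gene with this distribution should lose about 80–90% of its positive striatal nuclei, so either region could cause the deficit.

Co-stain controls for the protein and choline acetyltransferase (ChAT) to find f, the cholinergic share of protein-positive cells. Obtain r, the labeled share of ChAT cells, from a Cre reporter cross. The expected knockout-to-control ratio is 1 − f × r, provided other expressing cells are spared and old protein has cleared. Compare this with counts per square millimeter in knockouts and Cre-negative littermates, since the rough figures rest on limited evidence. Count ChAT cells separately, because they can survive without the protein.

If both regions are affected, compare cortical rescue with rescue restricted to striatal cholinergic cells. Cortical viral Cre offers a complementary test. ChAT-Cre alone cannot locate the cause if other cholinergic neurons, such as those in the basal forebrain, also express the gene.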